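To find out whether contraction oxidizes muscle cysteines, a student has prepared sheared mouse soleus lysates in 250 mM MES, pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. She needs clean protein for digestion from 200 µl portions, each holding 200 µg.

**1. What should she do next?**

She should perform SP3 without changing the pH. Mix in 40 µl of carboxylate magnetic beads (50 µg/µl), shake with 400 µl of absolute ethanol, collect magnetically and wash twice with 80% ethanol.

**2. How much protein should escape capture?**

About a tenth or less should escape, even with N-ethylmaleimide present. A supernatant gel can verify this.

**3. Why do charge and native solubility suggest otherwise?**

Both ignore the likely mechanism, in which ethanol aggregates unfolded protein onto beads despite their shared negative charge.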